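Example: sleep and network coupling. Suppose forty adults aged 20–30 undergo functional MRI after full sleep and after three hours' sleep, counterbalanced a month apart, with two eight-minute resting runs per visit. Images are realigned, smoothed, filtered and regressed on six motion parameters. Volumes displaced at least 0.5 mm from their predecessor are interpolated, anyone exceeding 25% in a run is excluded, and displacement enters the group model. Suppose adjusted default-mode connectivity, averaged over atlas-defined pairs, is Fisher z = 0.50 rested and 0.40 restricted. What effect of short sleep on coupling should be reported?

The step I would examine first is motion correction, because tired people may move more. Realignment restores position but leaves spin-history artefacts, smoothing shares these between neighbouring voxels, and filtering can spread a spike beyond the volume later replaced. Six regressors remove only part of this. To explain your result, however, the residue would have to lower average coupling by a fifth after you have replaced large displacements, excluded heavy movers and adjusted for displacement. Motion can weaken long-range correlations, but it also adds shared signal that strengthens many pairs. A modest bias is plausible, while one of the full 0.10 is unlikely.

Interpolation also does more than remove spikes, since it substitutes estimates for independent observations. With at most a quarter of any run affected, and usually far less in young adults, this should mainly cost precision rather than consistently lower correlations.

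Finally, lying still in a scanner for eight minutes encourages dozing after a short night. Drowsiness can alter coupling, although it also tends to increase brain-wide fluctuations, which your pipeline retains and which would work against a decrease. Reduced alertness is itself a consequence of short sleep, so this limits claims about mechanism without invalidating the comparison.

I would report that three hours' sleep reduced mean resting default-mode connectivity by 0.10 Fisher z, from 0.50 to 0.40, equivalent to correlations of about 0.46 and 0.38. Give the paired confidence interval, the number retained and the displacement in each condition, and describe it as reduced BOLD coupling without claiming that everyone stayed fully awake.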